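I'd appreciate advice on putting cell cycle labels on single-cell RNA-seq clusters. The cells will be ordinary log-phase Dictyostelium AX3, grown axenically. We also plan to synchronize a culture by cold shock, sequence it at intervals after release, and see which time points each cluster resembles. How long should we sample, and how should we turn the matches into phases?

Cytokinesis markers from unsynchronized AX3 cells are enriched for genes that peak 5–7 h after cold release, while growth markers match about 3 h. The sharp first division at 2–3 h can thus be a poor guide to M/S. Sample hourly through the second division, at around 8 h, counting cells throughout.

1. Display your markers, known mitotic genes and ribosomal protein genes next to the counts. Look for cytokinesis markers rising early. Evidence that few do is thin, amounting to one series judged without quantification.
2. Sort genes into peak-hour bins and apply a hypergeometric test to each cluster and bin.
3. Confirm that the 5–7 h cluster is annotated for mitosis or cytokinesis and the 3 h cluster for translation.
4. Compare your labels with cells staged using a PCNA reporter and time since division, because the 3 h peak might also reflect recovery from chilling.

Should the markers climb similarly before both divisions, the first run-up is usable as well. Otherwise, begin with 5–7 h as late G2/M/S and 3 h as growth.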